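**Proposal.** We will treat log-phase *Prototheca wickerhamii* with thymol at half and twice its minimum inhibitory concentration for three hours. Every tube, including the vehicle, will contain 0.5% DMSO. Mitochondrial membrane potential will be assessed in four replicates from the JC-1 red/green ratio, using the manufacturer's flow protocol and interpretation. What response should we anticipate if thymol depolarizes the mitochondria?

**Review.** Solvent effects are the customary objection, but matched DMSO answers that. The weaker point is that the meaning of the readout is accepted on the manufacturer's word. A proxy is only known to track its target in systems where someone has checked, and elsewhere even its sign can mislead.

Here the proxy is a colour ratio in an alga, and real depolarization might fail to lower it. We could then credit thymol with hyperpolarization and pursue the wrong mechanism.

In *P. wickerhamii*, even the standard depolarizing control, CCCP, can increase the ratio. The observation is narrowly based and unexplained, so the proposal should promise no direction. Add a CCCP titration, stained alongside the samples, and read it first. Unless it brings the background-corrected ratio clearly below vehicle, describe a thymol-induced rise only as possible mitochondrial perturbation. Check permeabilization with propidium iodide in separate aliquots, and make any directional claim conditional on a second probe passing its own uncoupler control.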